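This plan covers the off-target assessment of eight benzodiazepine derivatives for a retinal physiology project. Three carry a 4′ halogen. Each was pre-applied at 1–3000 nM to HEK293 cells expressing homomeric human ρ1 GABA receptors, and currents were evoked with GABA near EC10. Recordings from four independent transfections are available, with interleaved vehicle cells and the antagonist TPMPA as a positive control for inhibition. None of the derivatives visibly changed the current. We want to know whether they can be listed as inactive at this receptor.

The first consideration is whether a level curve could be the sum of two opposing effects. At receptors such as α1β2γ2, a compound can potentiate through the classical benzodiazepine site while inhibiting at another location. Limited evidence points particularly to 4′-halogenated compounds. In that setting, one repeats the full curve in 3 µM flumazenil and looks for currents below the GABA-plus-flumazenil baseline.

Our receptors consist entirely of ρ1 subunits. The classical site lies between an α and a γ subunit, so it is absent here and cannot supply potentiation to conceal inhibition. We will proceed without a flumazenil series.

For each cell and concentration, we will calculate I(GABA + derivative) / I(GABA) and divide by the corresponding vehicle ratio to account for drift. We will average within transfections, calculate confidence intervals across them, and confirm that TPMPA reduced the current.

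Derivatives whose ratios remain close to 1, with no concentration trend, will be listed as producing no detectable modulation of ρ1 receptors up to 3000 nM. That conclusion will apply only to this receptor and these conditions.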